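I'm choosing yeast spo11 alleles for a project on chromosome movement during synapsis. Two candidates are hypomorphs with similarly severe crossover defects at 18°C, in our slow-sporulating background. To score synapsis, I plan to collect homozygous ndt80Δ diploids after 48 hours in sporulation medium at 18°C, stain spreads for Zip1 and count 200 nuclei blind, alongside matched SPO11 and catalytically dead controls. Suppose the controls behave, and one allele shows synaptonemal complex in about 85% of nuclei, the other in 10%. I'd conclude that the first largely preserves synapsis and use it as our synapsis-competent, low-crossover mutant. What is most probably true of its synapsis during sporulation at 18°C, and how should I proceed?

Counting 200 nuclei blind makes sampling error an implausible explanation for 85% versus 10%. Zip1 polycomplexes could mislead you, but they are distinguishable from linear complexes, and the dead control helps there. Temperature is matched between your crossover and synapsis measurements, so cold sensitivity is not the discrepancy either.

What is not matched is the time available in prophase. Assuming the crossover defects came from cells that completed meiosis, those cells had functional Ndt80, whereas your spreads will not. Ndt80 drives pachytene exit and helps close the window for making breaks. Without it, chromosomes that have not engaged their homologues can keep receiving breaks, so a weak Spo11 may eventually accumulate enough to synapse them. Completed complexes then persist. In an NDT80 cell, few breaks also mean little checkpoint signal to delay exit, so the same mutant could leave prophase largely unsynapsed.

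Would your controls reveal this? Wild type synapses with or without extra time, and the dead allele cannot make breaks however long it waits, so both would behave regardless. Slow sporulation at 18°C may shorten the time spent arrested by 48 hours, but it does not ensure that you are sampling before normal exit. The 10% allele shows only that arrest cannot rescue every hypomorph. Indeed, equally poor crossing over with such different synapsis fits one allele catching up during arrest, although a real separation of function remains possible.

I think it more likely than not that the first allele has substantially delayed or incomplete synapsis during ordinary sporulation at 18°C, with the 85% reflecting rescue by prolonged prophase. Before adopting it, run a Zip1 time course in NDT80 diploids at 18°C beside wild type, scoring full-length synapsis and using spindle staining to track prophase exit. Call it synapsis-competent only if it approaches wild type there.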